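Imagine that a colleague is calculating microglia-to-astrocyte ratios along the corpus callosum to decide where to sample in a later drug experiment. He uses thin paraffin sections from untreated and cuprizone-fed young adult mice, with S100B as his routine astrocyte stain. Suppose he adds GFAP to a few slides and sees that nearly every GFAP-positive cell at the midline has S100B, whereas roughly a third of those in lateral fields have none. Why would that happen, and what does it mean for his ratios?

This pattern is known in such sections, but its cause is not. S100B can miss a third or more of GFAP-positive cells in the lateral callosum, in untreated mice and during demyelination, while labeling nearly all of them at the midline. The cells may be a distinct astrocyte subpopulation. Their S100B may instead be too faint to detect, or GFAP processes lying against other cells' nuclei may be getting scored as astrocytes. His slides do not yet distinguish these possibilities.

Any astrocytes missing from his denominator would raise the lateral ratio and could send the drug experiment to the wrong site. He should take the following steps.

1. He should fix his sampling positions and calculate midline and lateral ratios separately.
2. Most importantly, he should use GFAP at 1:200 to detect the missed lateral cells. The ratio should be reported per GFAP-positive cell, because GFAP's own coverage there is not established. He cannot assume that ALDH1L1 would recover them.
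3. To test the gap, he should co-stain about three mice per group for S100B, GFAP and DAPI, ideally adding SOX9 or ALDH1L1. In blinded z-stacks taken with identical settings, he should count confirmed astrocyte cell bodies lacking S100B, using the midline as a positive control.
4. Wherever he retains S100B, he should check for labeled oligodendrocytes, first trying a broad oligodendroglial co-stain. Removing them will not bring back unlabeled astrocytes.

He should not scale up the old counts by a fixed factor, since the gap may depend on the antibody and preparation. If it appears only in two-dimensional scoring, he can correct the scoring and keep S100B. He can also keep it if it misses few astrocytes in every group. If it misses many, or the share differs between groups, he should choose his sampling site from ratios based on GFAP in both subregions.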